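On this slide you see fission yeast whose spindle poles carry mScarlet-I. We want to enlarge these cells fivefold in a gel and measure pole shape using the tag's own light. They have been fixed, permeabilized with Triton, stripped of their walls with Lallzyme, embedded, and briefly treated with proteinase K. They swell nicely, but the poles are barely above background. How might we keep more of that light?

You might reach for PMSF, since Lallzyme contains some protease. But with proteinase K at just 3 U/ml of measured activity, that contaminant seems to help loosen the cell's interior. Block it, and cells can stay small or stretch unevenly. So leave it working, and save your fluorescence elsewhere. Drop the Triton before wall digestion, since it costs signal and may expose the tag to the protease. Then add 0.05% fresh glutathione during gelation to mop up radicals. The mechanism is inferred, so confirm that cells and nuclei both still grow fivefold.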